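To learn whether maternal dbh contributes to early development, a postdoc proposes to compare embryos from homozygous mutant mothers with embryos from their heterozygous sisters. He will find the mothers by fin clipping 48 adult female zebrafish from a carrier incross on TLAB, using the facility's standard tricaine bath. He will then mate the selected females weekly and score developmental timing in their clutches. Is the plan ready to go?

The bath needs changing first. About twelve of these females should be homozygous, and such adults often die after clipping at the standard 0.16 mg/ml tricaine but survive 0.08 mg/ml. He should use 0.08 for all of them, establish that each is unresponsive before cutting, and keep the procedure short and gentle. Depth, exposure, recovery and deaths should be written down before the PCR and sorted by genotype afterward.

He should also log deaths around spawning, since there are anecdotal losses of homozygotes during or soon after mating. His question requires homozygous mothers, so spare females and minimal handling are reasonable, though of uncertain benefit.

Is the half dose certain to protect his females? No. The case for it is unsystematic experience with one allele, and it may prove too light for their sisters. His own records will be the test.

He should proceed at 0.08 mg/ml and keep it if anesthesia is adequate and the homozygotes live, stopping to consult the veterinarian if either condition fails.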